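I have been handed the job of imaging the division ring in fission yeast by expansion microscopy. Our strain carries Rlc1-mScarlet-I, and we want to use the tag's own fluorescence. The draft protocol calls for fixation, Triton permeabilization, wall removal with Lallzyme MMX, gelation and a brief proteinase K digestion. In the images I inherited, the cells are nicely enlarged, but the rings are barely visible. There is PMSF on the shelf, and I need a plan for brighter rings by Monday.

My first thought is to add PMSF, since Lallzyme has weak protease activity. But what else is that activity doing? With proteinase K kept minimal, it appears to supply part of the homogenization that lets cells swell. If I block it, I risk unexpanded or distorted cells. I must count both digestions as one dose of proteolysis.

I will gain brightness by dropping the early Triton, which costs signal and may let Lallzyme reach the tag, and by scavenging radicals during gelation.

1. I will fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde, wash in PBS, and wash twice in citrate/phosphate, pH 5.8, with 1.2 M sorbitol.
2. I will digest about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C, without inhibitor or detergent. Our lot needs checking, since 10 mg/ml is also used.
3. After two washes in PBS with 1.2 M sorbitol, I will anchor overnight in that buffer with 0.1 mg/ml Acryloyl-X and wash again.
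4. I will cast the gel with 0.05% fresh glutathione. More would only soften it.
5. I will assay proteinase K on casein, using Folin reagent at 660 nm and tyrosine standards, then divide my target dose by the active fraction.
6. I will digest with 3 U/ml effective activity for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl, then expand in water.

I want the lowest dose that enlarges both cell width and nuclear diameter about fivefold. I should still expect to lose about half the signal, which I can track at anaphase spindle poles. The evidence against inhibitors is qualitative and the mechanism inferred, so I can check it by giving PMSF to one spare aliquot.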